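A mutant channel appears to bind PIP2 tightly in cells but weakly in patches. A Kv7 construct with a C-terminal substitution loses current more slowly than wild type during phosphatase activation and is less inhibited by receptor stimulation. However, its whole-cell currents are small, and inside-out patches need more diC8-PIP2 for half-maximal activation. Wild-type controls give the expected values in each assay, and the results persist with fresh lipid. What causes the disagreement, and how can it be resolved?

My best bet is that the mutant really has lower apparent affinity, as the patches and small currents suggest, and also responds slowly to changes in PIP2. Decay tracks affinity only if channels equilibrate quickly with the lipid or the mutation mainly changes unbinding. Slower exchange in both directions, though an unproven mechanism, could mislead both cellular assays, so their agreement isn't independent confirmation.

Measure absolute current density at +40 mV with and without PIP5 kinase, keeping channel DNA constant. A larger fold increase that brings the mutant up to wild type with kinase supports a greater PIP2 requirement. Little or partial rescue could mean very weak binding, poor surface expression or low maximal opening, which biotinylation can help separate. Check existing traces for recovery after phosphatase activation too: slow decay with slow recovery fits altered kinetics.

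If that doesn't settle it, consider these:

1. Depletion may be weaker in mutant cells, through lower phosphatase and receptor expression or increased PIP2 synthesis. Measure it with a PH-domain or Tubby reporter during each stimulus. If it differs, match expression and compare current against reporter signal.

2. Background current may dominate the small signal. Leak and endogenous channels resist depletion, which reduces apparent inhibition and can distort decay. Repeat both assays using only current sensitive to 10 to 20 µM XE991, with untransfected controls. If the mutant now looks more sensitive, the disagreement is gone.

3. Excision may remove something the mutant depends on. Calmodulin is the leading candidate for a C-terminal substitution, followed by phosphorylation. Follow activity from cell-attached mode through excision, then add a few micromolar calmodulin at controlled calcium, testing MgATP separately because it also supports PIP2 synthesis. Selective rescue of the mutant's EC50 would mean both results are right for their conditions.

4. The mutant may respond differently to short-chain and native lipid. Apply long-chain PIP2 to patches and compare activation and the rate of polylysine inhibition with wild type. Slower loss alone won't establish tighter binding.

I'd do the XE991 subtraction alongside the kinase test because it takes an afternoon, then the reporter experiment if needed. Report the result as apparent affinity, since all these assays mix binding with gating. Give decay and recovery half-times separately, without converting them into a dissociation constant, because their ratio can still point the wrong way.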